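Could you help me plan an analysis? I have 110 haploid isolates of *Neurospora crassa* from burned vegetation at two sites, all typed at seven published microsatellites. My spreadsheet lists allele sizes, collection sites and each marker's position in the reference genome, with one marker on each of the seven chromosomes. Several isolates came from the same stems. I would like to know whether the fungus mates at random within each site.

You can run the usual test of the standardized index of association, r̄d, on all seven markers.

The first thing to check in a published panel is whether its markers are separate loci. In *Lecanosticta acicola*, for instance, MD11 sits within MD1 and MD6 overlaps MD10, so ten markers amount to eight loci at most. Such pairs travel together through meiosis and can raise r̄d under random mating, so one member of each must go before clone correction. Your markers are on different chromosomes and assort independently, which leaves nothing to remove.

1. Import the seven columns into poppr as haploid data, with site as the population. Look over missing calls and doubtful allele sizes.
2. Define multilocus genotypes from all seven markers. Use `genotype_curve` to check that the number of genotypes levels off as loci are added. If it is still climbing, identical profiles may not be true clones.
3. Use `clonecorrect` to retain one representative of each genotype per site. This matters because isolates from a single stem may be the same individual.
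4. For each site, run `ia` with `sample = 999` on the full and the clone-corrected data. It calculates r̄d = Σcov(j,k) / Σ√(var(j) × var(k)) over locus pairs, using distances between isolates at each locus.
5. Report both versions, and base your conclusion on the clone-corrected one. A nonsignificant value near zero is consistent with random mating, although the test is weak if few genotypes remain. Association found only in the full data suggests repeated clones in an otherwise recombining population.
6. If association survives clone correction, consider mixed lineages or recent admixture as well as clonality. Test within lineages where numbers allow, and check any ancestry claim with genome-wide SNPs, since seven markers can miss admixture.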